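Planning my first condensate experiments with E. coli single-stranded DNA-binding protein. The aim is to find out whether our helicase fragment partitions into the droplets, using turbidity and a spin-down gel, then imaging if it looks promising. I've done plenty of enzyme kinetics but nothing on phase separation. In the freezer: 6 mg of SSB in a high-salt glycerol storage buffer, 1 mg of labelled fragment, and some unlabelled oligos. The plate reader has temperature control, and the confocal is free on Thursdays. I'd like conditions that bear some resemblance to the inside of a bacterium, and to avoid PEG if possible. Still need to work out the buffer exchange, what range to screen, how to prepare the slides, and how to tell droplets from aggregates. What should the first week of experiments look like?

Start with 20 mM HEPES, pH 7.5, 150 mM potassium glutamate and 5 mM magnesium acetate. Glutamate favours SSB droplets without PEG.

- On Monday, dialyse 2 mg into buffered 300 mM NaCl, spin and concentrate enough to keep chloride carryover low.
- On Tuesday, screen 1 to 10 µM tetramer against 50 to 300 mM glutamate, reading A600 at 25 and 37 °C. Warming discourages droplets.
- On Wednesday, add 0.5 µM fragment, spin at assay temperature and run both fractions, including fragment alone.
- On Thursday, image 100 nM fragment with SSB in sealed, BSA-blocked chambers, with a free dye control.
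- On Friday, repeat the best condition.

Droplets are round, fuse and dissolve with added salt or excess long oligo, whereas aggregates usually persist. Add SSB last and read at a fixed time.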